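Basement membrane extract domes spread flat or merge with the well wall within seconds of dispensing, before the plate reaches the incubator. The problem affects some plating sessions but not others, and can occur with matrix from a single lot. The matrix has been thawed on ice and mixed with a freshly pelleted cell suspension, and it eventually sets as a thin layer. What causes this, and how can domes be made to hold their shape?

The likeliest cause is dilution of the matrix by liquid left on the pellet. This varies between sessions and matters most in small preparations: 20 µL of leftover medium in 30 µL of matrix brings it down to 60%. Since it eventually sets, the lot is probably fine.

These are the causes and fixes, in the order I'd check them:

1. The matrix is too dilute. Aspirate, spin again briefly and remove the last liquid with a P10 or P20. Keep the final mixture at 75% matrix or more, and mix the thawed stock gently before aliquoting so that each tube is equally concentrated.
2. The plate is too cool, so the drop spreads before it gels. Warm plates at 37°C for at least an hour, preferably overnight, and take out one at a time. Work on a warm block or a flask of warm water, because the steel hood surface cools them quickly.
3. The surface is wet or too wettable. Use dry, unused wells without condensation or a PBS rinse. Check whether bad sessions coincide with a different plate brand or coating. Untreated suspension plates give rounder domes, although these detach more easily.
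4. The drop is too large or off centre. Use about 10 to 20 µL in a 48-well plate or 30 to 50 µL in a 24-well plate. Dispense slowly with the pipette upright, stopping at the first stop.

To tell these apart, put drops of neat matrix and your cell mixture on both a warm plate and a room temperature one. If only the mixture spreads, it is dilution. If only the cool plate fails, it is temperature. If neat matrix spreads even on the warm plate, try another plate type, then a fresh aliquot.

After plating, let the domes firm for a minute or two, invert the plate and incubate for 15 to 20 minutes before adding warm medium down the wall. If they still slump, use several 5 to 10 µL drops per well, which set faster. Cultures that have already flattened can usually be recovered cold and replated.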